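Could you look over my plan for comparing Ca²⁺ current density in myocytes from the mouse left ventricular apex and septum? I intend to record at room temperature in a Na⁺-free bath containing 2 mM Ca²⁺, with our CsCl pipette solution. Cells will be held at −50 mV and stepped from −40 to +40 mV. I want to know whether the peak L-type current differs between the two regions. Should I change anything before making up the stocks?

Your CsCl solution is the right one for this experiment.

The combination of internal Cs⁺ and a Na⁺-free bath causes trouble when the target is the small tetrodotoxin-sensitive Ca²⁺ current, recorded from around −100 mV. Na⁺ channels are then available, and Cs⁺ leaving through them can conceal Ca²⁺ entry altogether, as it does in mouse apex. That measurement calls for impermeant N-methyl-D-glucamine in the pipette.

You are holding at −50 mV, however. Na⁺ channels are inactivated there, so that exit for Cs⁺ is shut during your steps. Meanwhile, Cs⁺ does the useful job of suppressing K⁺ currents that would contaminate the L-type records.

1. Prepare one batch of each solution for both regions.
2. Run your steps from −50 mV at a consistent time after break-in, since L-type current tends to run down.
3. Divide the peak inward current at each voltage by cell capacitance.
4. Compare the apical and septal current–voltage curves, keeping track of which heart supplied each cell.

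Go ahead and make the stocks as planned.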